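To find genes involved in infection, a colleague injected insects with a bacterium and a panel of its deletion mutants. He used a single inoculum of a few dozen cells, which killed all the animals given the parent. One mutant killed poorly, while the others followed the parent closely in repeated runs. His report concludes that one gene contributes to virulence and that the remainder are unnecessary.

The positive finding is worth pursuing, but the negative conclusions go beyond the data. When the parent kills every animal, a somewhat weaker strain may do so just as quickly. Repeating the run repeats that saturation, and finding one badly impaired mutant says little about sensitivity to milder defects.

He should reduce the parent inoculum by successive factors of about three until 5–10% of the insects survive. The whole panel should then be tested at that dose and at one threefold higher, with more than 50 animals per group and the parent included each time. Observation must extend well past the usual killing period. Each dose needs its own log-rank comparison, reported with death times and final survival.

Plate counts must agree between strains, because a small shortfall can imitate attenuation. Any new difference should be confirmed with fresh cultures and ideally by complementation. One seen only at the lower dose would suggest a modest contribution. Until then, his report should state that the remaining mutants showed no detectable difference at the dose used.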